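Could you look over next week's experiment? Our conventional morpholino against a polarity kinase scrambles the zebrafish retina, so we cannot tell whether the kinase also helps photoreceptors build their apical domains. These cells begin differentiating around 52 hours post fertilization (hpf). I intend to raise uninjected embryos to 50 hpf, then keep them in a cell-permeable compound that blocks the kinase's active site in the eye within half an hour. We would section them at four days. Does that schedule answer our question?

Your compound acts on the kinase itself, and it does so within half an hour. That makes 50 hpf a suitable start.

A lead of almost a day can be necessary when you uncage a translation-blocking morpholino, because kinase made before irradiation remains active until the cell clears it. Your inhibitor shuts down those existing molecules too, so you have no decay to wait for. I would proceed as follows.

1. Divide each clutch at 50 hpf between inhibitor and a matching concentration of solvent, and maintain both treatments until fixation.
2. Section both groups at four days, and confirm that the retinal layers are intact.
3. Count differentiated photoreceptors before interpreting their shapes.
4. Calculate each cell's apical fraction. Divide the distance from the outer limiting membrane to the inner segment tip by the distance from the outer plexiform layer to that tip.
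5. Average within each fish and compare the groups.

A smaller fraction in a well-layered retina would support a late role, subject to the usual checks on inhibitor specificity.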